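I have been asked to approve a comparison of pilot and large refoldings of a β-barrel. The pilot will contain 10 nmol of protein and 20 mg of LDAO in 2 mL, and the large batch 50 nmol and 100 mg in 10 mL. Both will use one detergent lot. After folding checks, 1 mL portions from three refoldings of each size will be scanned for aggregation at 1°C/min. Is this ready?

Detergent purity would be my usual worry, but a single lot serves both sizes. What catches my eye is that two ingredients rise fivefold together. A preserved proportion can hide a change in concentration, and opposing effects need not cancel. With a barrel in LDAO, concentrating both can lift the aggregation midpoint, probably because additional micelles separate unfolding molecules. That would flatter the large batch.

For that to happen, though, there must be more material per millilitre, and here the volume also rises fivefold. Both recipes work out to 5 µM protein in 1% LDAO, and each cuvette receives the same volume.

I will approve the plan as written. We will follow 340 nm against detergent-matched blanks, fit a sigmoid to each scan, and judge any difference between the sizes against the spread among refoldings.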